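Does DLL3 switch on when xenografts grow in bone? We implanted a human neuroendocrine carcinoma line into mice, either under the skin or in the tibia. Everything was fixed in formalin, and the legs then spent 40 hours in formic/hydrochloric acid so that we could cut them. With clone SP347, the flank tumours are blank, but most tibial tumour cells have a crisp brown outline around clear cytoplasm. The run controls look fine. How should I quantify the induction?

Long exposure to strong acid can give DLL3-negative cells a membranous SP347 signal, as well as weakening real expression, even after formalin fixation. Genuine staining is typically granular and cytoplasmic. Your tibial tumours differ from the flank tumours in processing as well as site, and they show the suspect pattern, so you cannot claim induction yet.

Record the two compartments separately, and label tumours with outlines alone "indeterminate, possible decalcification artefact", however many cells stain. Do not count them as negative, since true signal may have been lost.

Then stain tibial tumour that was scooped out and embedded without decalcification. Recutting the treated legs will not help, and routinely processed run controls cannot reveal the problem.

The evidence for this effect is limited to a few cell lines, so check it in your system. Split several fixed flank tumours, and give half of each your 40-hour treatment. If outlines appear only in those halves, processing can produce your result. Include known low and higher expressers to check for signal loss too.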